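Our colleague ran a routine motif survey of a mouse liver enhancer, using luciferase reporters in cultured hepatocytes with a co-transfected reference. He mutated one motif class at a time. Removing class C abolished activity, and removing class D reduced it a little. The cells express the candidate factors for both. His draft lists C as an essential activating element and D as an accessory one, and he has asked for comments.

Both labels are premature. C could be shielding the enhancer from a strong repressor at D, whose effect would emerge only once C was gone. Build the combined mutant and assay all four reporters together. Compare D mutant minus wild type with combined mutant minus C mutant. If the former stays slightly negative but the latter is clearly positive, report that D sequences repress and C sequences counter them. If activity stays off, C remains plausibly activating. Knocking down C's factor cannot substitute, because either explanation predicts lost signal.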